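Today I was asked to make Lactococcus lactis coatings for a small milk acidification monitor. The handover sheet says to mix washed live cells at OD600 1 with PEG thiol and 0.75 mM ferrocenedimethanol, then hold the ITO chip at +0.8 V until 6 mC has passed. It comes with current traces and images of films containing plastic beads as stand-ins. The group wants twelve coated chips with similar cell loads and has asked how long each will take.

The mediator is only 0.75 mM, and the recipe has only ever been tried with beads. Beads have no metabolism. Live cells probably hand electrons back to oxidized ferrocene, so it shuttles to and from the electrode without joining thiols. I could collect all 6 mC and have twelve nearly bare chips.

What matters is whether oxidant arrives faster than the cells remove it. If there is hardly any surplus, patience will buy me very little. With E. coli, gel growth is poor below about 2 mM even at OD600 1, so our light loading gives me no comfort. That figure belongs to one formulation and runs of two minutes or less, and I need to find the equivalent for Lactococcus before quoting a time.

I will begin with live cells at 5 mM and +0.8 V. Then I will cover 0.5, 0.75, 2, 3.5 and 5 mM at 10, 40 and 120 s. Every run will start one minute after loading, since uneven settling would change the cell load. I will stain the cells and tag about 0.1% of the PEG with a contrasting dye, because cells alone cannot show me where the gel ends. After rinsing, confocal stacks will give me heights and counts.

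Next I will integrate each trace, Q = ∫I dt, and draw height and count against Q for each concentration. For runs sharing a charge, I will note Q/(area × time) to see how quickly it was delivered. A flat height curve means I add mediator, as more voltage is unlikely to substitute.

The recycling explanation is an inference, so I will run fresh cell-sized beads beside any failure. If they gel, that points to the cells. When I have a concentration with a comfortable margin, I will choose the duration and make the twelve chips.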